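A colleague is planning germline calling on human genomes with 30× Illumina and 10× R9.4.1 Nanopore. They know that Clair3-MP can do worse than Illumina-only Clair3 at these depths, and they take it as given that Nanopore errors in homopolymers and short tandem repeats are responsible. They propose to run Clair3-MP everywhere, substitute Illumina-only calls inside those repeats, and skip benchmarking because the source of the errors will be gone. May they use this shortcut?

Do not accept the patched callset without a benchmark. Conflicting indel alleles in repeats probably contribute, as may poorly supported candidates from the shallow reads. However, the two pipelines also use different workflows and trained models. The roughly threefold error belongs to the complete joint pipeline, and replacing the calls in repeats may leave some of the excess behind.

1. **Make Illumina-only Clair3 the default throughout the genome.** This avoids the full overall loss whatever its cause. It is also less work than the shortcut, which needs Illumina-only calls anyway.
2. **Prepare one chromosome of a truth sample.** Results are not the same in every lab, so we check our own pipeline. Choose a sample excluded from training, since a familiar one could flatter a model.
3. **Match the project's chemistry and downsample to its depths.** Coverage can reverse the ranking. With 30× of each platform, for example, joint calling beats Illumina-only Clair3 overall.
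4. **Generate all the competing callsets.** Run your best caller on each platform alone, run Clair3-MP on both, and build the patched version. Beating the unpatched joint calls is insufficient, because the patch could still trail Illumina alone.
5. **Score SNPs and indels separately over identical intervals.** Include the whole chromosome, the project's regions of interest and the sequence outside the repeats. That last category shows whether the joint calls you would retain are worth keeping.
6. **Work out (1 − joint F1)/(1 − best single-platform F1), and do likewise for the patched calls.** This ratio exposes differences that look tiny when F1 values are all high. Draw a fresh subsample if it is close to one, since sampling could then decide the winner.
7. **Choose from the ratios.** Approve joint or patched calls when their ratio is below one for the variant types and regions the project needs. Otherwise, release the Illumina-only calls.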